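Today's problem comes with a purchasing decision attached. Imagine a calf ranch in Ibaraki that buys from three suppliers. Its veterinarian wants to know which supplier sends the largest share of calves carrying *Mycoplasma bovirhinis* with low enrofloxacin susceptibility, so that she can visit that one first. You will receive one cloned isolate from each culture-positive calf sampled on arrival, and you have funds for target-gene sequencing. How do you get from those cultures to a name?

Your comparison is only as good as the call on each isolate, so begin there. Many of you would sequence gyrA and parC and count the double mutants. In Japanese isolates, you would miss about half. Most carry a divergent homolog called parC′, and the Ser80 change often lies in that gene alone. Put it together with a GyrA Ser83 change and you see enrofloxacin MICs of about 8 µg/mL or more, while ordinary parC reads as wild type.

Could you just double your counts? No, because nothing says the missed isolates are spread evenly. A supplier whose double mutants were all of the parC′ kind would score zero, and twice zero is still zero. You have to read the third gene.

First, extract DNA from log-phase cultures of the clones. We use clones because two different single mutants in one tube could pass for a double mutant.

Second, amplify the resistance-determining regions of gyrA, parC and parC′ in separate tubes, each with a specific primer pair. Your controls are PG43T for parC, HAZ2616 for parC′, and water. With PrimeSTAR GXL, give them 35 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 60 seconds per kilobase.

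Third, purify the products and sequence with those same primers.

Fourth, read Ser83 in GyrA and Ser80 in each homolog. We borrow those numbers from *E. coli*, and in the type strain you will find them at GyrA 141 and ParC 87.

Finally, count a calf when its isolate has the GyrA change plus a Ser80 change in either homolog. Divide each supplier's count by the number of its calves sampled, attach confidence intervals, and send the veterinarian first to the supplier with the highest proportion on that three-gene count.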